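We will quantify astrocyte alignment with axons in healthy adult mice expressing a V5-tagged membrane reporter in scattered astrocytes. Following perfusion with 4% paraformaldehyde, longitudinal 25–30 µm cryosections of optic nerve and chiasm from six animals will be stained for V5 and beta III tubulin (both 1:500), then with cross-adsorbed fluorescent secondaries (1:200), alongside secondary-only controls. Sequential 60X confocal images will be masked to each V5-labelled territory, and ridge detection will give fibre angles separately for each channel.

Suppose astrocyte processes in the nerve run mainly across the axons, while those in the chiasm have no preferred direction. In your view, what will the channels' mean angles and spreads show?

Comparing the two channels only makes sense if they trace different structures, so I first wonder whether the tubulin antibody could also label astrocytes. Secondary-only controls would miss that, and it would pull the two angle distributions together. But astrocytic beta III tubulin is mainly a feature of immature, cultured or neoplastic cells. In healthy adult optic nerve, densely packed retinal axons are intensely positive, and any astrocyte signal would have to rival them to redirect the detected ridges. I find that very unlikely, and sequential imaging with cross-adsorbed secondaries leaves little room for crosstalk.

I also consider the shared mask, whose edges could create matching ridges in both channels. That would matter if it hugged individual thin processes, but a whole territory contains far more axon length than boundary. Detecting ridges before applying the mask avoids the issue altogether.

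Finally, the axonal reference differs between regions. Section rotation affects both channels equally and cancels in their angular difference, but axons are nearly parallel in the nerve and interweave in the chiasm. I therefore expect a less sharply defined reference in the chiasm, although that cannot erase the contrast in the independently measured V5 spreads.

In the nerve, I expect a narrow tubulin peak along the nerve axis and a V5 peak roughly 90° away, probably broader because astrocyte processes branch. In the chiasm, V5 angles should be nearly uniform over 0–180°, with a very large spread and a mean that varies arbitrarily between cells. Tubulin there should retain local bundle directions, often with a broader or two-peaked distribution, and show no consistent offset from V5. Using circular statistics on doubled angles, I would see perpendicular organisation in the nerve and no preferred astrocyte alignment in the chiasm.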